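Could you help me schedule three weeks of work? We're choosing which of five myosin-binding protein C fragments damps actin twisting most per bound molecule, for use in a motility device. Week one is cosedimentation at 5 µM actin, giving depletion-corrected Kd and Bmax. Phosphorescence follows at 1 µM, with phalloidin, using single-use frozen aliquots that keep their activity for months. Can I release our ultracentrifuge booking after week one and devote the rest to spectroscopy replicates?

Most people would ask whether the proteins will age over three weeks, but your aliquots take care of that. What catches my attention is that the schedule calibrates under one condition and measures under another. Constants obtained by curve fitting aren't always portable, and repeating the later measurement only makes a biased answer more precise.

Your ranking would rely on binding at 5 µM actin to tell you what is bound at 1 µM. In this protein family, that can overstate occupancy about twofold for one fragment and be right for the next. The evidence is narrow and offers no mechanism, so I can't tell you which of your five, if any, would be affected. Your best damper could look half as good as it is and be discarded. Keep correcting for depletion, but don't expect it to remove this error, and don't simply halve the weak binders' occupancies.

Keep the centrifuge until all five have been measured under the phosphorescence conditions, since none can stand in for the others. The economical way is to change week one. Use 1 µM actin in 200 µl, which holds as much actin as 40 µl at 5 µM, and match the label, phalloidin, buffer and temperature. Take each fragment across the entire range you'll use in the spectrometer, and base the ranking on those occupancies alone. Once you have five such curves, release the booking and start your replicates.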